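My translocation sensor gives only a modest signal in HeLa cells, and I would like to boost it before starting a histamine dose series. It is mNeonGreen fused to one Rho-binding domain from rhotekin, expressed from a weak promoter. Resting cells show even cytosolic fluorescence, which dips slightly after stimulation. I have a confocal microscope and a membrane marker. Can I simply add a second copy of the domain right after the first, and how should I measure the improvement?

Yes, build the tandem. Direct repetition is a concern with the Cdc42-binding CRIB domain of WASp, where two adjacent copies put the sensor on the plasma membrane before stimulation. Your domain comes from rhotekin, and repeating it is an established way to improve a Rho sensor. You have no reason to redesign around the WASp problem.

1. Clone the second rhotekin domain in frame after the first, with a short flexible linker, and verify the plasmid. Keep the promoter and fluorescent protein unchanged so that any improvement can be attributed to the added domain.

2. Transfect the old and new sensors into parallel dishes, each with your membrane marker. Select dim cells of similar brightness. There is only so much endogenous active Rho, and a large unbound pool of sensor would obscure the fraction that moves.

3. Record the usual baseline frames, add the histamine concentration that already gives you a response, and continue for about five minutes. Use the same acquisition settings for both sensors, and include a vehicle dish to reveal bleaching or drift.

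4. Measure a cytosolic region away from the nucleus and cell edge. After subtracting background, calculate the percentage depletion as 100 × (1 − after/before), using the same time windows for both constructs.

5. Verify that the membrane gains signal relative to the cytosol. Consult the marker channel and exclude cells whose contraction or movement explains the change.

6. Repeat on separate days and compare the average depletion for each sensor. A dish treated with a Rho inhibitor will confirm that the response depends on Rho.

Expect the tandem to give the clearer response. Once you have confirmed that, use it for the dose series, keeping the expression range constant and plotting depletion against histamine concentration.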